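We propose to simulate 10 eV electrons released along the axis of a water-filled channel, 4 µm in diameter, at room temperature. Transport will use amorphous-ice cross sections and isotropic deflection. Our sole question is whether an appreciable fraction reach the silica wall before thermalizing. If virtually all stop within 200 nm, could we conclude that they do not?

This proposal applies solid-phase parameters to a liquid, a substitution that can bias every track alike. Ice elastic values can scatter too weakly and lengthen thermalization distances, perhaps up to fourfold. The cause is unknown and reports are mixed, so anyone quoting actual distances should use liquid mean free paths with matching angular data, and check against photoinjection and radiolysis.

To spoil this conclusion, however, the error would have to conceal electrons reaching a wall 2 µm away. It runs in the opposite direction. If tracks that may be too long still end ten times short of the wall, shorter ones will miss it too. The conclusion would be sound, and I recommend running the ice-based calculation as proposed.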